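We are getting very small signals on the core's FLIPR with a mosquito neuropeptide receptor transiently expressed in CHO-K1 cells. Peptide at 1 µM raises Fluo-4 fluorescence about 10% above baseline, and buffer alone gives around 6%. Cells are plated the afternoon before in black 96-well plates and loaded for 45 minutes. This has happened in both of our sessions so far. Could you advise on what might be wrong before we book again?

My best bet is that the receptor isn't coupling well to calcium in CHO cells. Many insect neuropeptide receptors need help, so cotransfect Gα16 (or Gα15) at about 1:1 with the receptor, and try Gqi5 in parallel in case it prefers Gi. For now, I wouldn't count 10% against a 6% buffer signal as a response.

The next possibility is poor dye loading or cell health. CHO cells pump out Fluo-4, so include 2.5 mM probenecid in both the loading and assay buffers if you don't already. Use 2 to 4 µM dye with 0.02% Pluronic for an hour in HBSS with calcium and 20 mM HEPES. The plates should have clear bottoms, and the monolayer should be about 90% confluent and still intact after washing.

Third is low surface expression. Read about 48 hours after transfection and check efficiency with GFP. If that looks good, try a codon-optimised, tagged receptor with a Kozak sequence, and a final night at 28 to 30 °C to help folding. Also confirm that the peptide has any required amidation or other modification, and dilute a fresh aliquot in 0.1% BSA to limit sticking.

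The quickest way to separate these is to add 10 µM ATP, which activates endogenous CHO receptors and should at least double the fluorescence. You can check this on a fluorescence microscope before booking. If ATP is weak, try 1 µM ionomycin: a weak response to both points to loading or detection, while a strong ionomycin response suggests unhealthy cells. If ATP is strong, concentrate on coupling, expression and peptide.

For the next session, compare empty vector, receptor alone and receptor with each G protein, testing buffer, ATP and peptide up to 10 µM. Ask the core to slow the addition to reduce the buffer artefact. If only ATP works, move to HEK293T cells and try a cAMP assay in case the receptor couples to Gs.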